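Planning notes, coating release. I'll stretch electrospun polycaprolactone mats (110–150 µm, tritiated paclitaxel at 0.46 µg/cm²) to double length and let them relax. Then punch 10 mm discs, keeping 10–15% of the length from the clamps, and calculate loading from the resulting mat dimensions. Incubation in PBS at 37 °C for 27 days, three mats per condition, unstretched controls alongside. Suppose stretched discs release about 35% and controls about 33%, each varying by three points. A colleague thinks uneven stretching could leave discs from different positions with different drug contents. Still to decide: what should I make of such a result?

Stretching aligns and draws the fibres and leaves some permanent extension, spreading the same drug over a changed area. Using the relaxed dimensions corrects for that on average. Strain is least uniform beside the clamps, and those regions are excluded, while each 10 mm disc averages over a great many fibres.

Could the remaining unevenness matter? A loading error of 10% would shift a 35% release figure by about 3.5 points, similar to the existing scatter. To conceal a substantial rise, say to 50%, the discs would have to hold consistently about 30% less drug than calculated. That is unlikely in the central region without obvious necking. Large differences between positions would also widen the scatter, yet stretched discs vary no more than controls.

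I will read this as no detectable effect of stretching on 27-day release. The two-point gap is within the noise, although three mats per condition cannot exclude a difference of several points. Both groups release about a third of their paclitaxel, and the punching plan can stay.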